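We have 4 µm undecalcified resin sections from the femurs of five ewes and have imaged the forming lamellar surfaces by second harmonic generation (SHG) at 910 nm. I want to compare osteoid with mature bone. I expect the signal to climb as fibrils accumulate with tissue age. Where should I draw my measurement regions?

Expect the signal to fall from deep osteoid into mature bone. The osteoid is brighter despite its sparse fibrils, perhaps because mineral dampens SHG, so brightness cannot stand in for fibril content.

Before drawing anything, image those same sections by backscattered electrons and match osteocyte lacunae between images. Avoid matching outer edges, since osteoid may be invisible in backscatter. Place one region in the bright, unmineralized border and another in fully mineralized bone with similar lamellar orientation. Divide osteoid by bone intensity after subtracting background from each. The ratio's size is not established, so estimate it per ewe.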